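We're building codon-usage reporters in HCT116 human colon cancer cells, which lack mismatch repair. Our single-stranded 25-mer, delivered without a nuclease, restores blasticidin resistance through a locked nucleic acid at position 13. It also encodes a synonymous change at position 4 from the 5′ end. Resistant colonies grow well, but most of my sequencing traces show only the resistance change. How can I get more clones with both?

An annealed oligo usually loses its first six to eight nucleotides, apparently to an endonuclease, so resistance rarely guarantees the outer change. Reorder yours with three phosphorothioate linkages immediately 3′ of that change: 4–5, 5–6 and 6–7. Leave the others as phosphodiesters. Placement is decisive, because an end cap cannot stop internal cuts, and a block further inward leaves cleavable bonds beside your mutation. Support comes from one mouse locus and position 5, so run both oligos together and compare colonies per cell multiplied by the fraction carrying both changes.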